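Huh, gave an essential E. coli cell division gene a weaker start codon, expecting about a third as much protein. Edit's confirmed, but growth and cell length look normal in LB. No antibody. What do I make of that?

Most likely the cells have enough of the protein to spare, or the edit lowered it less than you expected. Normal growth can't distinguish those, so for now you can say that the allele is tolerated in LB, but not that a third of the protein is sufficient.

Spare capacity is plausible, since several division proteins tolerate substantial depletion. FtsZ is more dose sensitive, so if that's your gene, normal length argues against a threefold drop. But if "a third" came from another gene, it could be off severalfold, and even GTG or TTG may leave yours near normal. Local mRNA folding, a strong ribosome binding site or coupling to the upstream gene can soften the effect, and a nearby in-frame start can bypass the edit, so look for one. Less likely, the cells have compensated through feedback, a suppressor or a duplication retaining the wild-type copy. Compare two or three independent isolates, and check your reads for a mixed base at the edit.

The quickest way to estimate the reduction is to fuse each version's upstream region and first 20 or so codons to GFP on a low copy plasmid, including the end of the preceding gene if it's in an operon. Compare fluorescence per OD. That measures the codon's effect in your gene's own context, while targeted mass spectrometry gives you the actual protein level without an antibody. I'd avoid tagging the native gene at first, as tags often impair division proteins.

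Meanwhile, look for a lost safety margin. Spot dilutions beside the parent at 30, 37 and 42 °C on LB with and without salt, and on a cephalexin concentration that the parent just tolerates. Measure a few hundred cells at an OD600 of about 0.2 to 0.3, because a small tail of long cells is easy to miss. Sensitivity in the mutant alone would support a real reduction.

If you need a particular level, randomise the start codon in that fusion, choose by fluorescence and move a few candidates into the chromosome, since codon rankings from other genes may not hold. If you need a clear phenotype, weaken the ribosome binding site too, checking that you don't alter an overlapping gene. Alternatively, supply an arabinose-controlled copy, delete the native gene in frame, and deplete by switching to glucose.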